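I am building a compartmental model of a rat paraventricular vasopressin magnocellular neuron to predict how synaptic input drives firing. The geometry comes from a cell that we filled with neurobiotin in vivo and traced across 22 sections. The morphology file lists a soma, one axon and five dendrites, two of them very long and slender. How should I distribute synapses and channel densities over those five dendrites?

A morphology file is made by someone joining stained fragments across sections and assigning each branch a type. Often the first convincing axon gets that label and everything else defaults to dendrite. Vasopressin magnocellular cells can have two to four axon-like processes, so you risk placing dendritic synapses on output fibers.

Return to the slides before fitting anything.

1. Confirm each origin through focus and follow all six processes to their ends, watching for others in neighboring sections.
2. Where staining stops at a myelinated tract, look along it and in its targets. Record any continuation as inferred.
3. Retype an independent process as axon-like if it runs far without tapering, ramifies into many thin beaded strands, or contains vesicular glutamate transporter 2.
4. List main-axon collaterals separately, and leave short beaded dendritic offshoots unassigned.

Now distribute dendritic synapses and channels over the confirmed dendrites, running the unassigned branches both ways. This anatomy is known from few cells, without confirmed initial segments, so test alternative spike initiation sites and report whether your predictions change.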